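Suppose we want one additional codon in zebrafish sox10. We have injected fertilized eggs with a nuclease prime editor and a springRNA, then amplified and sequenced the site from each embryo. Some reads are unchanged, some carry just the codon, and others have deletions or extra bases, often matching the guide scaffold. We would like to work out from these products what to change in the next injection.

Give the guide a short homology arm. The reason follows from how each read arises.

The editor cuts both strands and extends one end by copying the guide, creating the insert's first junction. A springRNA leaves the second to end joining, which is often inaccurate. An arm lets the new strand anneal beyond the break, probably specifying that junction, and exact insertions become several times more frequent.

Repair thus leaves exact reads (E), imprecise insertions (I), indels alone (D) and unedited reads (U). These give two ratios:

Yield = E / (E + I + D + U)

Precision = E / (E + I + D)

Copying into the scaffold contributes to I. An abasic spacer blocks this but supplies nothing to align the ends, and in embryos E does not detectably grow, although it does in human cells. Since precision equals yield divided by the edited fraction, halving that fraction at constant yield doubles precision without adding one useful allele. Yield must therefore guide the choice.

The procedure follows:

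1. Take the reverse complement of about 13 nt immediately downstream of the cut on the PAM strand, and place it after the scaffold.
2. Append the codon's reverse complement, then the reverse complement of the 10–13 nt immediately upstream, which serves as the primer-binding site. Start short, since longer extensions can lower yield.
3. Inject end-protected synthetic guide and editor mRNA at the one-cell stage, and incubate at 32°C. For longer inserts, try ribonucleoprotein first.
4. Sequence about ten embryos individually per design, count the four classes, and plan animal numbers from yield.
5. Outcross the adults and sequence their offspring to measure transmission.

Few loci support these expectations, and a small spacer benefit remains possible. Including the springRNAs in step 4 lets you check your own site.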